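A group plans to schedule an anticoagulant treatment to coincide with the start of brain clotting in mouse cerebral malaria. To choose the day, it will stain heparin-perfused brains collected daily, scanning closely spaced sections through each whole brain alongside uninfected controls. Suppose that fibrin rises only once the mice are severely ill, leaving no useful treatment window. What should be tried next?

Overlooking a small affected region is unlikely, since the sections span the brain. They contain, however, only what remains after washing, and a wash retains things according to how tightly they bind. When aortic proteins are purified by their charged sugar chains, for instance, fragments lacking the chains slip away and seem scarcer than they are.

Here the poorly retained class is the early coagulum, which drifts, attaches loosely and dissolves. Heparin and flushing probably remove it, so the group could dismiss a window that really exists.

Onset should next be timed without perfusion, since living mice show coagula by day 3. Withhold heparin, inject fluorescent fibrinogen 48 and 24 hours beforehand, and image four to six sites through thinned skull, using 15–45-minute recordings and uninfected controls. If the first session is positive, look earlier. Schedule treatment from the first excess of coagula, whether moving or stationary.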